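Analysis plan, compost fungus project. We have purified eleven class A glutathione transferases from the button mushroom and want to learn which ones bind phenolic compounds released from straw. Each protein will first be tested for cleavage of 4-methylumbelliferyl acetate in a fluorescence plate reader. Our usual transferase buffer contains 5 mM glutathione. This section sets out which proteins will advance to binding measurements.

Score every protein both without glutathione and with 5 mM glutathione, and advance it if either initial slope clearly exceeds that condition's enzyme-free blank. Fungal class A enzymes can cleave this ester slowly unaided. Glutathione accelerates some but makes others undetectable, so our usual buffer alone could exclude useful proteins.

We will follow 2 µM enzyme with 200 µM ester for an hour, then assess phenolic binding by inhibition of the glutathione-free reaction. Because evidence comes from few fungal species, we will check that product exceeds enzyme concentration and that a mock purification is inactive.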